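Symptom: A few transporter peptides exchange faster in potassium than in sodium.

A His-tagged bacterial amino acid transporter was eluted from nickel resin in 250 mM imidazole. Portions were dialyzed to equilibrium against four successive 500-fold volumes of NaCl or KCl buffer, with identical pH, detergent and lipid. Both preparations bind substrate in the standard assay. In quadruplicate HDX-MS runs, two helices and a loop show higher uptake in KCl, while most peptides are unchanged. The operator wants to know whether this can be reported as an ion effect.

Likely cause: The protein is responding to the change of ion.

A similar pattern can come from imidazole when eluate goes into the labeling experiment by dilution alone. The additive may disturb just one state, so even identical carryover can leave a false difference. Here, however, each of four rounds of dialysis lowered small solutes about 500-fold. That leaves a negligible amount of imidazole and also clears the eluate's sodium from the potassium sample. Further cleanup and add-back experiments are unnecessary.

Action: Complete the ordinary two-state analysis.

1. Open the raw spectra for the affected peptides. Confirm their identities and exclude overlapping signals, which can shift an apparent mass.

2. Confirm from the run log that labeling, quenching and digestion were the same for both salts. Differences in handling can change uptake or the amount of label lost.

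3. Subtract mean uptake in sodium from mean uptake in potassium at each labeling time. Do this for all peptides so that protection is detected too.

4. Estimate the uncertainty of each difference. Square each condition's standard deviation, divide each result by four replicates, add the two values, and take the square root.

5. Test the differences against that standard error, for example with Welch's t test and a correction for multiple comparisons. A few tenths of a deuteron is a typical detection limit, but use the precision of these runs.

6. Look for agreement between neighboring time points and between peptides covering the same residues. Consistent changes deserve more confidence than a single large one.

7. Plot the uptake curves and show the supported regions on a structure or topology diagram.

Resolution: If the helices and loop pass these checks, report that they are less protected in potassium than in sodium. Include the dialysis schedule and buffer compositions with the result.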